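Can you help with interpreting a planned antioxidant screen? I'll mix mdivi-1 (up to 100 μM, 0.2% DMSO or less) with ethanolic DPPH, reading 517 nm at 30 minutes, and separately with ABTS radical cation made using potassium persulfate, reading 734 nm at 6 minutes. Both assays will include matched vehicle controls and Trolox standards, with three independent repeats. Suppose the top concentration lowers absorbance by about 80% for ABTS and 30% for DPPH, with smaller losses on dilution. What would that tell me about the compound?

I'll first compare the amounts, assuming typical starting absorbances and a 1 cm path. ABTS at 0.7 is roughly 47 μM radical, so an 80% loss consumes about 37 μM. DPPH at 1.0 is roughly 90 μM, so 30% is about 27 μM. Both are achievable with 100 μM compound, and they are closer than the percentages suggest. Mdivi-1 has a thioamide-like group that can plausibly donate an electron or hydrogen atom.

Could its own colour interfere? I'd need around 0.1 absorbance units to shift the picture appreciably, but its chromophore absorbs in the ultraviolet, with essentially nothing expected at 517 or 734 nm. DMSO is transparent there and is matched in the controls. Added absorbance would also hide bleaching, so it couldn't create this result.

I also wonder whether the reactions have finished. They may not have, but that only makes the potency specific to these reading times.

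I would conclude that mdivi-1 directly scavenges both radicals in a concentration-dependent way, with modest activity. Trolox quenches about two radicals per molecule, against roughly 0.3–0.4 here, so your standards should show it to be several times stronger. This establishes chemical scavenging, while antioxidant action in cells remains a separate question.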